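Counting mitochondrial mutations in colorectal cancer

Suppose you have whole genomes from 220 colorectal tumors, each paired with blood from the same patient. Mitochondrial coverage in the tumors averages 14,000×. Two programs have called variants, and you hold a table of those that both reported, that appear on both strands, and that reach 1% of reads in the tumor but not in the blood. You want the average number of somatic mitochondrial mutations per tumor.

Such a table arises from two sources: mutations carried by some mitochondrial genomes, and errors made in preparing, reading and aligning the DNA. Depth averages away only random noise. A systematic error can fool both programs, affect both strands and fall just short of 1% in blood, so counting every row may overstate the burden severalfold.

Begin by counting only calls above 5% heteroplasmy, omitting positions 513–525 and 3105–3109. Plot their substitutions by strand and trinucleotide context. Expect mostly heavy-strand C>T and light-strand T>C, and plot the control region separately because its bias reverses.

Repeat for calls at 1–2%, 2–3% and 3–5%. Fading strand bias and extra transversions, particularly T>G, point to artifacts. Several calls per tumor crowded just above 1% are another warning. Lower the threshold only if every added bin resembles the calls above 5%, and report abnormal bins as unresolved.

This default discards some real mutations. It also rests on limited evidence, so let your own spectra decide whether your workflow supports 1%.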